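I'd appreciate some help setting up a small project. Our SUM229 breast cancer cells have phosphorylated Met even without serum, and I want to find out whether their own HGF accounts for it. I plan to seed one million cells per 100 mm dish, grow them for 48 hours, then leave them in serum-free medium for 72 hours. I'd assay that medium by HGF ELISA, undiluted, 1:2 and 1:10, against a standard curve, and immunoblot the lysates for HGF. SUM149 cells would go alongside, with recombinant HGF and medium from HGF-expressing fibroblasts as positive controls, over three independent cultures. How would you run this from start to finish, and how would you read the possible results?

The standards and samples differ in matrix, since conditioned medium may recover HGF differently from kit diluent. Standards prepared in serum-free medium and a spike into SUM229 medium would expose any loss large enough to hide a positive.

Undetectable HGF could also activate Met. However, a typical ELISA detects roughly 1 pM, whereas substantial activation generally needs tens of picomolar or more. After 72 hours of accumulation, cells would have to recapture nearly everything they secrete while also keeping lysates negative. That is possible but unlikely.

The plan can therefore proceed. After 48 hours of growth, wash thoroughly and add a fixed volume, about 5 ml, of serum-free medium. At 72 hours, collect, clarify and freeze it, count viable cells in a parallel dish, and lyse with protease and phosphatase inhibitors. Run the ELISA dilutions and blot for HGF, phospho-Met and total Met, alongside SUM149 and both positive controls.

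Negative medium and lysates, with working controls and persistent phospho-Met, indicate that autocrine HGF is unlikely to be responsible. HGF in the medium makes it a candidate, to be confirmed if neutralising antibody lowers phospho-Met. A lysate-only band suggests retained HGF or cross-reactivity, which knockdown would distinguish.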